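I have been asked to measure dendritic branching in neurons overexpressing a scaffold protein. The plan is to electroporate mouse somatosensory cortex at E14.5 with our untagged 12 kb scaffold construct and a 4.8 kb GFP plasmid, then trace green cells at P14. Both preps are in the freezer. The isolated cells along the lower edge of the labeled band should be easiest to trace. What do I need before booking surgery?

I need green to mean scaffold-positive, and those lower cells are the likeliest to lack it. Dilution suggests the large plasmid would mark early, deep neurons, but it favors later-born, superficial ones. Small DNA apparently travels farther from the ventricle, reaching older cells that settle deeper. Equal molarity won't fix that. I'll enlarge the GFP plasmid to about 12 kb and run both preps uncut to confirm similar supercoiling. Since the evidence is limited, I'll first check that green and red reporters of that length co-express without a depth offset.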